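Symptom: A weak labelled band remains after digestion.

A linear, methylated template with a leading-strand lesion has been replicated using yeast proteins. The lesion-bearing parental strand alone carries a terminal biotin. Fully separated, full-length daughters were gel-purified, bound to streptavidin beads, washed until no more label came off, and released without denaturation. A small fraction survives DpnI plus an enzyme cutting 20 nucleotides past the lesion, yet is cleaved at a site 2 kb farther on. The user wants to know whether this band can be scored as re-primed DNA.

Cause: Such a band arises when synthesis stops at the lesion and resumes farther along. The intervening gap protects the nearby restriction site, while the new strand makes the distant site cleavable.

In an unfractionated mixture of daughters, lagging-strand products can mimic this pattern, because some resist the near cut and they too are duplex downstream. That is when sites need to extend to about 85 nucleotides, with survivors identified by their nascent strands. Here, however, the capture selected the lesion-bearing parental strand. Lagging-strand daughters are built on its unbiotinylated partner and left in the washes.

Action: Keep the single nearby cut and read the band in the usual way, as gapped leading-strand daughters. A wider window would sacrifice short gaps for no benefit. Run the routine undamaged control to verify complete digestion, and omit an essential origin-firing factor to exclude labelling unrelated to replication. If the band is absent from both, report its share of the captured signal as a minimum, because gaps too short to protect the site are cut.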